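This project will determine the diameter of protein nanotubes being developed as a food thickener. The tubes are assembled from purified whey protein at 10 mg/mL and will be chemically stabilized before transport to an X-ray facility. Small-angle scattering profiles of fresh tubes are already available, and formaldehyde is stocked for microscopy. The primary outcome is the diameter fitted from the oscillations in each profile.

We will exclude 1% formaldehyde, since it can aggregate purified assemblies and disrupt their order within 10 minutes. Tubes will receive fresh 1 mM BS³ for 30 minutes in amine-free buffer, pH 7.4, followed by 50 mM Tris, pH 8. Scattering should withstand 1-10 mM BS³ for an hour, against roughly 20 minutes for 0.1% formaldehyde. Because these windows are unverified for whey tubes, we will compare treated and untreated profiles after subtracting identically handled supernatants. Diameters will be fitted only where oscillations stay sharp and intensity below 0.5 nm⁻¹ shows no increase.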